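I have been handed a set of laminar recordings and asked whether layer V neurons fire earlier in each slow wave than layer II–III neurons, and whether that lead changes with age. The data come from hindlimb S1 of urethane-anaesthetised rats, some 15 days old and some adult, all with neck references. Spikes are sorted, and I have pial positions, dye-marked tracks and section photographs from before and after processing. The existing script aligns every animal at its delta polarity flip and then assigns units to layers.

I should reassign the layers from the tracks before calculating any firing times. The script assumes that the flip marks the same layer at both ages. In adults it lies near 400 µm, in II–III, with peak negativity in V. At day 15, I expect a gradual flip around 750–900 µm, in IV–V, with the largest negativity in VI. Thickness is already adult-like, so rescaling cannot help; the difference comes from immature middle-layer currents. I could end up calling deep cells superficial and reporting that as development.

First I will align to the pia, divide histological depths by √(area after / area before), and place each unit in its layer. Next I will plot mean squared voltage at 0.5–3 Hz, confirm opposite signs around each trough, and record the median and spread by age. That checks the expected depths, which rest on few animals.

Only then will I compare latencies, timing waves from a clearly negative deep contact, since one at 1,000 µm may be almost flat in pups.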